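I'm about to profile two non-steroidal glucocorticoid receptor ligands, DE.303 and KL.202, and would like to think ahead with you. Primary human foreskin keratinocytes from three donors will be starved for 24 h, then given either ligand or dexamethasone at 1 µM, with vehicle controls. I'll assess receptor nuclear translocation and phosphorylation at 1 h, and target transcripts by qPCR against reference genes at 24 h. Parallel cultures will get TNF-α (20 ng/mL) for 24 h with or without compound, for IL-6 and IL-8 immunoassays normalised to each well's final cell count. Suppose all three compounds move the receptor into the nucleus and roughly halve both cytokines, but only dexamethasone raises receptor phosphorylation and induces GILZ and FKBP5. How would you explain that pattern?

Let's split the receptor's job into steps. It binds ligand, enters the nucleus, and then either activates genes such as GILZ and FKBP5 or restrains inflammatory transcription driven by NF-κB and AP-1. Those outputs need different receptor surfaces and partners, so a ligand can favour one. Agonist-induced phosphorylation, typically measured at Ser211, tends to track activation, and nuclear entry doesn't require it.

Could we be seeing fewer cytokines simply because there are fewer cells? We'd need to lose about half of them, and we're already normalising to each well's final count. General sickness also fits poorly if counts and reference transcripts hold steady, so that isn't our leading explanation.

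Could we have missed activation through timing or dose? A brief pulse might be gone by 24 hours, but these targets normally stay induced with continued agonist exposure, and dexamethasone shows that our cells respond. The absent phosphorylation at one hour points the same way. Weak partial agonism remains possible, but we'd still have a real separation of outputs at a dose that matches dexamethasone's cytokine suppression.

We should also ask whether the ligands suppress cytokines through another target, since translocation alone doesn't prove receptor dependence. That would require both to engage the receptor yet match dexamethasone by a separate route. It's possible, but less economical, and receptor knockdown would test it directly.

So we'd read DE.303 and KL.202 as selective, or dissociated, glucocorticoid receptor modulators at 1 µM in these keratinocytes. They most likely stabilise a receptor conformation that enters the nucleus and represses TNF-α-driven IL-6 and IL-8, but supports little of the phosphorylation and coactivator recruitment associated with classical gene activation. Dexamethasone, as a full agonist, does both.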